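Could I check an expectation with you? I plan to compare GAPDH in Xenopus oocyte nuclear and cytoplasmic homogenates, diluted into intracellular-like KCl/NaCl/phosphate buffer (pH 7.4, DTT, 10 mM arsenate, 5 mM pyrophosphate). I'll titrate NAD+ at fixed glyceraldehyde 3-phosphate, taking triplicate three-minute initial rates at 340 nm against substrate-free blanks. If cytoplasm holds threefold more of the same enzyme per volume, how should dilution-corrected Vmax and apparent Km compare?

GAPDH makes one NADH per turnover, and arsenate gives a product that hydrolyses spontaneously, so your initial slopes report the forward reaction. Vmax scales with the amount of active enzyme, whereas Km depends on the enzyme's properties and the assay conditions. Could NAD+ carried in with the homogenates shift the curves? It starts at roughly a millimolar or less, and homogenizing and diluting a sample this small should leave very little beside what you add. Both samples also share the same buffer and glyceraldehyde 3-phosphate concentration.

So I'd expect a threefold higher dilution-corrected Vmax per volume of cytoplasm, with the same apparent Km for NAD+. Normalized to their own Vmax, the curves should overlap.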